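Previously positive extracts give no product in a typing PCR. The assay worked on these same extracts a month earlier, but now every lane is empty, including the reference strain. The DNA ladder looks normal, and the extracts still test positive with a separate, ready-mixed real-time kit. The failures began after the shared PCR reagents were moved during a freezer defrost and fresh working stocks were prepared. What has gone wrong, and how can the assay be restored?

Most likely one of the fresh working stocks was made up incorrectly, with the primers or dNTPs the first suspects. The next possibility is that the polymerase or another shared reagent was damaged during the move. The real-time result shows that the extracts still contain amplifiable DNA, and the normal ladder largely clears the gel and stain.

Check the dilutions and labels first. Primers are usually diluted from 100 µM to 10 µM and used at 0.2 to 0.5 µM, with 200 µM of each dNTP and 1.5 to 2 mM magnesium. Look for a tenfold error, a wrong or duplicated primer, magnesium-free buffer, or stocks diluted in something rich in EDTA. Thaw and mix the buffer and magnesium completely, since they form concentration gradients on freezing.

The quickest test is one run with the reference DNA in four reactions: all current reagents, current primers with a trusted master mix, newly diluted primers with the current mix, and new primers with the trusted mix. Include a water control and confirm that the cycler program is unchanged. For a nested assay, test both rounds, using an old first-round product to check the second if you have one.

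If new primers restore the band, discard the working dilutions. If the trusted mix restores it, replace the dNTPs, buffer, water and enzyme, or swap them singly if the cost justifies finding the culprit. If only the fully replaced reaction works, replace both sets. Should all four fail, run an unrelated, reliable PCR with the trusted mix on the same cycler. Success there points to the primer master stocks, which you should reorder, while failure calls for trying another cycler.

Save the samples until the reference amplifies again, then confirm with two or three previous positives, including a weak one. In future, test each new working stock alongside the old one before it runs out, and keep a proven set of aliquots in another freezer.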